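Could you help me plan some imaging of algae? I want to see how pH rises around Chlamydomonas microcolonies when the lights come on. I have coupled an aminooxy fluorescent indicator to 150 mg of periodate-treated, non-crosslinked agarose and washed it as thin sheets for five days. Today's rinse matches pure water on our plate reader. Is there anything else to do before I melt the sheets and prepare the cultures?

Yes. Even thin sheets can retain plenty of uncoupled indicator while releasing too little to register. Rinse yours with acetone and dissolve them fully in 20 mL DMSO. Add acetone until precipitation ends, then give the collected solid a night in 200 mL acetone. Rinse, dry and cast a cell-free gel.

Your indicator may behave differently from the few tried, so measure recovery after photobleaching at several spots, following one for 1–2 hours. Calculate (plateau − postbleach)/(prebleach − postbleach). Add algae only when that is zero within noise, and otherwise repeat the purification.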